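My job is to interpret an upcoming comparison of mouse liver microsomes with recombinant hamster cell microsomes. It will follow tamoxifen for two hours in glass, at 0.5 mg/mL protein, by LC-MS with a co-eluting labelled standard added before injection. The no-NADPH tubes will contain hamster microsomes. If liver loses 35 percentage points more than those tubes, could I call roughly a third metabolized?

Ion suppression is the obvious objection, but the labelled standard corrects for it.

I'm less comfortable converting everything that's gone into one fate. A bulk figure includes all its contributors, so the named one gets too much credit. A calcium pellet from seaweed extract, weighed as alginate, can likewise be largely other material.

My "metabolized" third would include any non-metabolic loss that the hamster tubes don't reproduce. Limited evidence shows that liver preparations can exceed hamster ones by about that much without NADPH, for reasons unknown. The true turnover could be nearly zero.

So I couldn't say "roughly", or even "provisionally". Despite glass and equal protein, the borrowed control could explain everything. I would report percent parent recovered, with the fraction metabolized undetermined. To get further, I'll request mouse liver tubes without NADPH, extracted identically, and count only loss beyond theirs that exceeds replicate scatter.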